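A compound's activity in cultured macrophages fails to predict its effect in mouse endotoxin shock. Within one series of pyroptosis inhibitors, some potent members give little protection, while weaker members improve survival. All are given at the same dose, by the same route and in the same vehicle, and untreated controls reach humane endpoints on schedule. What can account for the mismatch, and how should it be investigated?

The likeliest explanation is exposure. Equal doses rarely give equal free concentrations, and the lipophilicity that improves cellular potency often worsens solubility, protein binding and clearance. I would investigate in this order.

1. The potent compounds may not maintain active levels. Take two potent failures and two weaker protectors, and measure plasma concentrations at roughly 0.5, 2, 6 and 12 hours in LPS-treated mice, since shock alters absorption and clearance. Measure protein binding and check for precipitation from the vehicle. If protection tracks time above the unbound IC90, adjust the formulation or schedule.

2. The culture assay may test the wrong pathway. LPS plus nigericin or ATP measures NLRP3 and caspase-1, whereas endotoxin lethality depends largely on caspase-11 and gasdermin D. Rerank the series using LPS transfection in primed primary mouse macrophages, reading LDH release. This also addresses species differences if you screened in human cells.

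3. The protectors may have another useful activity, such as suppressing TLR4 signaling or priming. Measure plasma TNF at 90 minutes and IL-1β and IL-18 at about six hours. A selective pyroptosis inhibitor should largely spare early TNF, so a marked fall calls for NF-κB and interferon counterscreens.

4. The compounds may miss the relevant cells, since endothelial pyroptosis also contributes to shock. Check drug levels in lung and liver, along with gasdermin D cleavage if your target acts at or above that step. Pore blockers can work without reducing cleavage.

5. Toxicity may cancel the benefit. Give each compound alone and with sublethal LPS, following temperature, ALT and urea, and lower the dose if these worsen.

The cheapest first step is to repeat the dose responses with added mouse serum or physiological albumin, alongside microsomal stability tests. Include mouse plasma stability, because its esterases rapidly destroy some compounds that survive in medium.

Repeat survival studies only at matched unbound exposure relative to potency. If the mismatch remains, test an inactive close analogue, since protection by that would strongly suggest another target.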